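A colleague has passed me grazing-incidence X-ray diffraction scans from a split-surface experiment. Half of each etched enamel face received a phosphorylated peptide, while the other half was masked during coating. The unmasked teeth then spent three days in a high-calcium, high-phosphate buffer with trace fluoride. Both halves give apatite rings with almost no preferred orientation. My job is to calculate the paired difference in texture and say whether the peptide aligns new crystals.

Reporting "no alignment effect" could blame the peptide for what the buffer did. Both halves shared a strongly supersaturated liquid, which probably showered them with randomly oriented precipitate. Pairing cannot recover growth that was swamped.

I'll request new teeth, prepared identically but given roughly six days in artificial saliva with daily exchanges. Since I'm only inferring precipitation, I'll also watch tooth-free buffer for sediment. Once the uncoated halves stay largely free of deposit, I'll compare texture, using cross-sections to make sure that any alignment belongs to new mineral.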